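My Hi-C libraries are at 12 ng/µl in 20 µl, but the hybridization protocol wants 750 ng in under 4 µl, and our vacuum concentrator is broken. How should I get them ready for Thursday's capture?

Concentrate them with SPRI beads, but first fix the amount: 12 ng/µl in 20 µl is only 240 ng, about a third of what you need.

If the libraries are uniquely indexed and your protocol allows pooling, 750 ng is usually the total, so four libraries at about 190 ng each will do. Otherwise, reamplify most of each library for three or four cycles with a high-fidelity polymerase and primers matching its adapters, split across several reactions. Aim for about 1 µg to cover losses. If you kept the streptavidin beads carrying the original library, amplifying from those is worth trying first. Extra cycles add no complexity, so treat all samples alike.

Quantify by Qubit, then bind about 900 ng with 1.8 volumes of AMPure XP, wash twice with fresh 80% ethanol and dry briefly. Eluting in 4 µl is awkward, so elute directly in the blocker mix plus the water volume allotted to your DNA, and transfer it off the beads. Check whether your kit specifies its own bead method, and rehearse on spare DNA before Thursday.

Alternatively, precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen, wash with 70% ethanol and dissolve in the required volume. If you can't amplify, 240 ng often captures acceptably, though with more duplicates.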